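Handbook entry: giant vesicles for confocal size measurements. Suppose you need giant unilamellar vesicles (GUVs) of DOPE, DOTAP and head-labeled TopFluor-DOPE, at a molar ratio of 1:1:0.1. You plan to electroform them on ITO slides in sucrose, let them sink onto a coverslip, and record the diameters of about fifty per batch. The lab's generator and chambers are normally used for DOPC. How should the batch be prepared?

Swell this mixture at 3 ± 1 °C from the first run. The DOPC protocol gives no GUVs with it. Without cooling, even plasma cleaning and a stronger, faster field produce only a few multivesicular objects that will not sink.

1. Clean the ITO slides with nitrogen plasma to prepare the surface for the film.
2. Spread 15 µL of lipid at roughly 1 mg/mL, and dry it under vacuum for 15 minutes to remove the solvent.
3. Assemble the chamber with a 1 mm spacer and fill it with 150 mM sucrose, which will later weigh the vesicles down.
4. Bring the chamber to 3 ± 1 °C and hold it there throughout swelling. This is the step that makes GUVs form, although the reason has not been established.
5. Apply the AC field for three hours, with both frequency and amplitude above the DOPC settings. The extra amplitude and long swelling turn a small yield into a workable one.
6. Coat the observation glass with 1 mg/mL avidin for 10 minutes, so that it is ready to receive the vesicles.
7. Transfer the suspension into osmotically matched glucose over that glass. Matching avoids osmotic stress, and the lighter outer solution lets the vesicles sink.
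8. Allow 30 minutes of settling at 20 °C. Once formed, the GUVs can be imaged at room temperature.
9. Count and measure the settled vesicles. Keep those with bright, ring-like domains and no visible thermal fluctuations, because both features are normal for this composition.
10. Record the amplitude beside the count, so that runs can be compared. If you have fewer than your fifty vesicles, repeat the three cold hours at a higher amplitude, and keep stepping it up between runs until you have enough.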